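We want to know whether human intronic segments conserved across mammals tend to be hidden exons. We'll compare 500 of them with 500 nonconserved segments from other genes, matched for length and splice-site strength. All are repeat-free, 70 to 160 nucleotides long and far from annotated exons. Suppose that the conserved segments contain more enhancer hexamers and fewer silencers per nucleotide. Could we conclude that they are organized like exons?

A reviewer might first ask whether the conserved set simply has better splice sites, but your matching covers that.

Your two groups, though, are sampled from different places. Samples inherit the makeup of their source, so a difference between them may extend far beyond the boundaries you drew. If the conserved segments lie in broadly enhancer-rich, silencer-poor introns, any nearby piece would give the same result. You would be reporting hidden exons on the strength of regional composition.

Real exons contrast with their immediate flanks, and most pseudo-exons do not. That distinguishes them better than internal density does, above all for silencers, so make it your test. For each list, calculate motif coverage within the segment, De, leaving off 3 nucleotides per end. Calculate coverage Di in 100 nucleotides from each side, after gaps of 20 upstream and 6 downstream. Then compare the groups on (De − Di) / max(De, Di). Averages near zero would give no support to your idea. Averages approaching +0.25 for enhancers and −0.4 for silencers, with controls near zero, would justify calling the set exon-like and testing it by RT-PCR.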